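Identical treatment can make an unfair contest, because candidates differ in the conditions they need.

Consider membranes formed across a tiny, oiled hole. Pure lipid seals whether or not the oil contains silicone, but a lipid-polymer blend can leak when it does, possibly because its packing is disturbed. Plain hexadecane suits both.

Or consider software that rebuilds transcripts from sequencing reads. Light trimming of the reads suits Trinity but costs SOAPdenovo-Trans many genes, probably through leftover errors. In both fields, a preparation choice passes for a defect in the candidate.

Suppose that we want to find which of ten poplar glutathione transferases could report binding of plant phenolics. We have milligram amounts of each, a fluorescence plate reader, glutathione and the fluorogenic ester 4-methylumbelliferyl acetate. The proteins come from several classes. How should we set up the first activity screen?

A single mixture for so varied a panel would favour whichever members it suited. Glutathione is our oil or trimming rule, and fixing its level could cost us usable proteins. Unlike the membranes, they may have no setting that suits them all.

Fungal class A isoforms can cleave this ester slowly without glutathione, and adding it accelerates some while rendering others undetectable. Poplar enzymes may differ, and some may require it, so check. Try 2 µM enzyme and 200 µM ester at pH 8.0 for an hour, both without glutathione and at 5 mM. Judge each condition against its own enzyme-free blank, and accept activity in either. Wherever glutathione-free cleavage appears, try its inhibition as your binding readout.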